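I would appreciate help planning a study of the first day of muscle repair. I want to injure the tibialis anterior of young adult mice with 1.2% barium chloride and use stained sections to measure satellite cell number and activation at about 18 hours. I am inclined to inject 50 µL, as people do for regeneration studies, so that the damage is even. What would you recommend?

The most useful change is to bring the injection down to 10 µL. At your time point, 50 µL leaves only a heavily depleted population to examine. Its good record in regeneration studies offers no reassurance, as the two volumes give similar proliferation by day four despite their very different early counts.

Make up 1.2% barium chloride in sterile demineralised water, deliver 10 µL per muscle, and keep uninjured controls for a baseline. Expect the count to fall by around half even so. The missing cells have probably died, though Pax7 staining would also overlook any living ones that had lost the marker.

At collection, sample several levels along each muscle. Outline the lesion and any intact patches, and tally them independently, because intact tissue boosts the count with cells that may not have responded. Should the lesion be too small, try adjusting where the needle goes before raising the volume.

Present absolute Pax7 counts next to the percentage activated, and state that the activation result applies to the cells still detectable.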